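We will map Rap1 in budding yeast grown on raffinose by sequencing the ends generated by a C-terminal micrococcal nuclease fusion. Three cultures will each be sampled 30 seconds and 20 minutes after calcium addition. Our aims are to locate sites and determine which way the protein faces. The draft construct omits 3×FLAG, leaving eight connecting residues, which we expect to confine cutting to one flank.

The eight-residue connection is the weak point, because C-terminally tagged Rap1 cuts only with the 33-residue linker. In general, shortening preserves the pattern or, in bench experience, sometimes eliminates cleavage.

Sites will be called at 30 seconds against equally normalized free nuclear nuclease. Late, poor-motif peaks will require independent confirmation. After aligning motifs by strand, we will infer orientation only from one-sided cutting. We expect cuts on both flanks and within the motif, leaving direction unresolved, so we will also try an N-terminal tag, which may not help. Both constructs will retain the long linker.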